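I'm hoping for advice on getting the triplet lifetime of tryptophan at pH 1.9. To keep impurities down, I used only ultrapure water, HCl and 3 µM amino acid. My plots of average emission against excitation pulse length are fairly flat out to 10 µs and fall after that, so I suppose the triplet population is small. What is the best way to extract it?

Ordinarily you would increase the power and refit, but more light also drives a competing process. In plain acid, emission grows over some 0.5–10 µs, probably as dim cations become brighter zwitterions. Your flat stretch may be that growth balancing the triplet loss. Make a new solution with 40 mM HEPES and bring it to pH 1.9 with HCl. It works this far below its customary range, seemingly by letting protons re-equilibrate quickly. At your strongest illumination, test several concentrations from zero to 40 mM, and fit once the shape has settled.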